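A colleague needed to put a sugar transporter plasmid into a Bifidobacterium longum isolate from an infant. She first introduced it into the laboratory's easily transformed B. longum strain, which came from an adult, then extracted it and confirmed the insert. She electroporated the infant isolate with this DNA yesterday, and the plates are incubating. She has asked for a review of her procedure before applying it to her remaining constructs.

Passing plasmid through a cooperative relative is supposed to give partial protection, but it can leave you worse off than using unmethylated DNA. Strains of one species differ in their restriction–modification systems, and nothing shows that these two match.

She should retransform the verified constructs into dam⁻ dcm⁻ E. coli and purify them there, unless she has a restriction-deficient derivative of the infant isolate with intact methylation. How often relatives do harm is unsettled. She can check hers with equal DNA amounts on one batch of infant-isolate cells, keeping it only if it beats unmethylated plasmid.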